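When antimycin A stops heart-derived cells from dividing, it is easy to conclude that blocked respiration is responsible. Yet other lots of this inhibitor can leave the same cells growing. Nobody knows what distinguishes them, and repeats from the first vial only confirm its peculiarity.

Likewise, the starch that survives digestion in wholemeal flour can shift greatly between amylase lots of equal labelled activity, possibly because something in the flour hinders certain lots. In both cases, close replicates conceal a difference that the specification misses.

**Worked case**

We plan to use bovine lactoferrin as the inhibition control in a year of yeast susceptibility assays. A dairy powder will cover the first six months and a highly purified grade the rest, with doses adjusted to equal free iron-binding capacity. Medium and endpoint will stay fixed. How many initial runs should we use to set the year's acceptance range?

Here too, repeats on one supply would be made to speak for another. The powder corresponds to the first vial, and binding capacity to the amylase label. Which way the control will jump is known only from lactoferrin itself. On limited evidence, pure, largely intact protein needs about 8 to 16 times the concentration of fragment-rich powder, even after iron depletion, probably because some fragments are more antifungal. Sound assays could therefore be rejected from the seventh month. A powder's activity can survive dialysis and vanish with iron loading without vindicating the dose adjustment.

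No number of initial runs covers that change. Reserve one lot for the year, or schedule an overlap and set separate ranges. During the overlap, profile both lots by SDS-PAGE at 2 and 100 μg per lane. Test untreated, iron-depleted and iron-loaded portions together up to 1,024 μg/ml, remeasuring protein first, and compare the depleted portions to estimate the effect of source.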